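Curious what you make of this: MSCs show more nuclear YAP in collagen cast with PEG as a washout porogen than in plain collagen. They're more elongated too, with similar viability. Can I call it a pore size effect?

Not yet. You can say that casting with PEG increases nuclear YAP and elongation, but pore size is only one explanation. PEG also crowds collagen as it assembles, so my first suspect would be changed fiber thickness and local stiffness, both of which MSCs sense. Around 200 mg/mL, 8 kDa PEG produces long, thick bundles that remain after washout and can leave the gel several times stiffer. Larger PEG bundles less at the same volume occupancy, and dilute PEG may behave differently, so check your recipe. Larger pores could also permit spreading, which itself favors nuclear YAP. Residual PEG is less likely after thorough washing, though similar viability doesn't exclude it.

I would first measure pores and fiber width and length in hydrated gels by confocal imaging, then modulus and stress relaxation after washout. Check gel height too, because shrinkage raises collagen concentration. Include a plain gel soaked in PEG after setting and washed identically. If cells are present during casting, this also helps control for their PEG exposure.

The strongest test is to change pore size another way. Gelling at around 22 °C instead of 37 °C usually enlarges pores, although it also thickens fibers, so add a stiffness control with similar architecture, such as ribose glycation. If YAP follows pore size across methods and doesn't follow stiffness or fiber size, your claim is much stronger.

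You can start with your existing images by comparing nuclear to cytoplasmic YAP at matched cell shape, depth and local density, using independent gels as replicates. A remaining difference would suggest that elongation isn't the whole story.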